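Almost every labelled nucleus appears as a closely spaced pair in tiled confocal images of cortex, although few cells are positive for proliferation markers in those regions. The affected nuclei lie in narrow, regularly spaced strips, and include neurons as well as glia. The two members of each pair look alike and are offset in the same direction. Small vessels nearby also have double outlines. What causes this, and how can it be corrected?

This is almost certainly a stitching artefact. Where neighbouring tiles overlap, they have been merged slightly out of register, so each structure appears twice. The regular strips are the overlaps, and cell division would not duplicate neurons and vessels or displace everything in one direction. To confirm it, open the raw tiles covering one strip. Each nucleus should be single in each tile. You can also take one image centred on the seam.

The likeliest cause is that tiles were placed using stage coordinates alone, or that registration failed and fell back on them. Restitch the raw tiles with Fiji's Grid/Collection Stitching, with compute overlap enabled, or with BigStitcher. Check the grid order, overlap and pixel size, register on a channel rich in detail such as DAPI, and apply the same positions to all channels. For stacks, register in 3D before projecting. Inspect the seams afterwards, since blending alone only softens the duplicates.

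If the offset is the same in every dataset, the pixel calibration or the angle between scan and stage axes is probably wrong. An offset across the seam suggests a scale error, while one along it suggests rotation. Reset scan rotation and ask the facility to calibrate that objective against the stage. If the middle of a seam aligns but its ends do not, suspect field distortion and zoom in slightly to use the centre of the field. Irregular offsets point to stage backlash or a moving sample, so secure the slide and let the mountant set.

For new scans, use 10 to 15% overlap, test a two by two grid first, and always save the individual tiles. If only the fused image survives, reimage or exclude the strips from both the counts and the measured area. Redo any counts already made, because these duplicates inflate cell density and especially the apparent frequency of sister pairs.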